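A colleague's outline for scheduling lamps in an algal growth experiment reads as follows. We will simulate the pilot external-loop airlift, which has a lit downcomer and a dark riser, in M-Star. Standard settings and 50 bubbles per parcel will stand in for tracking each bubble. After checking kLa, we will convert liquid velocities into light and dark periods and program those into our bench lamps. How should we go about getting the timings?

Fix the circulation first, or your periods could be roughly twice those from individual tracking. By default, parcel force scales with the square root of bubble count, which here halves mean velocity while barely changing kLa.

Set the third-law coupling exponent to 1 so that every bubble's force counts, and keep parcels at 50. Check time-averaged velocity and kLa separately against a run with one bubble per parcel, using measured loop speed, if available, to judge realism. Then divide each section's length by its checked velocity and program those times.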